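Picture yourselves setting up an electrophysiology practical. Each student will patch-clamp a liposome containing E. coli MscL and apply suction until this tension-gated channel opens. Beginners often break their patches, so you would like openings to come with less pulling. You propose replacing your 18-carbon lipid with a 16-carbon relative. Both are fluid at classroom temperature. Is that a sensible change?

It is. There is a setting where choosing a thinner membrane lets you down, and that is the nanodisc, a tiny bilayer inside a protein belt. There, the normally thin lipids DMPC and DOPC keep E. coli MscL closed, whereas long, saturated DSPC partly expands it.

But look at what your students will use: fluid liposomes, with a pipette supplying tension. In those membranes, shorter lipids do make MscL easier to open. So make the liposomes with the 16-carbon lipid and run your practical.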